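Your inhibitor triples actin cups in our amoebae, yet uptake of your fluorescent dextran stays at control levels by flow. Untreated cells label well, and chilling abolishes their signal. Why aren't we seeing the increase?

Most likely the inhibitor slows cup closure. Cups that last three times longer look three times as numerous without delivering more dextran. Your controls suggest the assay works.

1. Test for stalling by filming cells with an actin reporter or DIC every 3 to 5 seconds in dextran. Count cup lifetimes and sealed vesicles per minute. If cups linger or collapse, try a lower dose or washout.
2. A long pulse could hide faster uptake through recycling or a plateau. Compare slopes over 5, 10, 20 and 30 minutes.
3. Vesicles could be smaller, or dimmed by acid if the label is FITC. Measure their diameters and try a pH-insensitive dye.

If early uptake is still flat, report more cups with unchanged fluid uptake.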